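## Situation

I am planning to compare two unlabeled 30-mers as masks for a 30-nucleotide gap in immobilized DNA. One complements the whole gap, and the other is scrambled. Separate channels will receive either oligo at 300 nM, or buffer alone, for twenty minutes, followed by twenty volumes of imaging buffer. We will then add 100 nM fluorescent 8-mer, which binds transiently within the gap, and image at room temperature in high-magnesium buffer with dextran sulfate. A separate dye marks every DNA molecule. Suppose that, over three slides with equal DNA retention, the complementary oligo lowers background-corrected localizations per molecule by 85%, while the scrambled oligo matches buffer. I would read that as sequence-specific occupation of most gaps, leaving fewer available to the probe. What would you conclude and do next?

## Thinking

An 85% fall is what masking should produce, but could I get it with the gaps still open? Losing DNA would reduce the signal, except that retention is equal and I count per marked molecule. A general effect of adding oligo, such as coating the surface or changing the background, should also appear with the scrambled sequence, which matches buffer.

Leftover mask might instead capture the probe in solution. That would be sequence-specific, so the scrambled control would miss it. However, the mask and the probe both complement the same gap strand. The mask therefore contains the probe's sequence, and would not be expected to pair with it. Capture would require an additional complementary stretch, which nothing here suggests, and enough mask remaining after twenty volumes of washing to remove most of a 100 nM probe. That is not a credible combination.

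Could residual mask merely compete transiently during imaging? A fully paired 30-mer should stay bound for far longer than the experiment at room temperature in high magnesium, and an 8-mer has little prospect of displacing it. Dextran sulfate should favour hybridization, and it is present in every channel. Any late binding would still be occupation of the gap. The mask carries no dye or quencher, so dimming the probe while leaving its binding intact is also an unconvincing explanation.

I should consider whether localizations track availability well enough. They need not be exactly proportional, since overlapping events and background subtraction can affect the count. The remaining 15% might come from unmasked gaps, imperfect oligos or nonspecific binding. That uncertainty would matter if I claimed exactly 85% occupancy, but I am claiming only that most gaps become unavailable, and a reduction this large across three slides supports that comfortably.

None of these alternatives fits the design nearly as well as ordinary hybridization. I would conclude with high confidence that the complementary oligo occupies most gaps in a sequence-specific way, and I would go on to use it as the mask under these conditions, with no further controls.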